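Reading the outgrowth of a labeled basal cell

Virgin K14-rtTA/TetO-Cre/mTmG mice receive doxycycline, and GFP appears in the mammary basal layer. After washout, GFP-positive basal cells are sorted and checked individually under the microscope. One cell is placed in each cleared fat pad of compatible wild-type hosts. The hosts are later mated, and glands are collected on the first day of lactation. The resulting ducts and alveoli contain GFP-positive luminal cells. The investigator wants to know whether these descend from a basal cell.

A heritable label reports ancestry provided that cells cannot acquire it independently later. That condition can fail when an intact K14-rtTA/TetO-Cre mouse becomes pregnant. Luminal cells carrying an unrecombined reporter can turn green without doxycycline, so small luminal clones in such a mouse must be compared with the background in never-induced animals at the same stage.

Here, each graft began as one cell that was already green, and the host carries neither Cre nor a reporter. Further Cre activity cannot make any unrelated cell green. The ordinary reading therefore holds, and the analysis has four steps.

1. Confirm the identity of the founder. Review the basal sorting gates, the exclusion of doublets, and the microscopy record showing one GFP-positive cell per graft.
2. Examine each fat pad as a whole mount. A donor outgrowth should be green and radiate from the injection site. Exclude unlabeled ducts entering from the edge, which indicate incomplete clearing.
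3. Stain sections for K8 and for K14 or smooth muscle actin. Use confocal optical sections to confirm that the green membrane surrounds K8-positive cells, since thin basal processes lie close against the luminal layer. Score both ducts and alveoli.
4. Report the number of pads injected, the number with outgrowths, and the number of outgrowths containing both lineages. Record the host for each graft, and do not treat cells within an outgrowth as replicates.

If these routine checks hold, conclude that the luminal cells descend from the transplanted basal cell. No background subtraction is needed.

The conclusion concerns what a basal cell can do after transplantation, which is known to release its capacity to produce luminal cells. It does not establish that basal cells do so during pregnancy in an undisturbed gland.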